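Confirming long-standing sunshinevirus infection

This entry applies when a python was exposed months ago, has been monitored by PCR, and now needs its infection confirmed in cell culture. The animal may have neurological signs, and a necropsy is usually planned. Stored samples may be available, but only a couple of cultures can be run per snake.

1. Take weekly oral-cloacal swabs and freeze portions, because shedding persists but varies.
2. Culture the swab with the highest qPCR load first. Consider early dates, since late loads are often lower.
3. Vortex, clarify and filter it (0.45 µm), and use antibacterial and antifungal medium to control contamination.
4. Culture pooled, homogenised, clarified liver and kidney second, because these often yield virus.
5. Keep brain and lung for histology, since they rarely yield virus despite their lesions.
6. Retry another strong swab if both cultures fail, because evidence is limited and negatives cannot exclude infection.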